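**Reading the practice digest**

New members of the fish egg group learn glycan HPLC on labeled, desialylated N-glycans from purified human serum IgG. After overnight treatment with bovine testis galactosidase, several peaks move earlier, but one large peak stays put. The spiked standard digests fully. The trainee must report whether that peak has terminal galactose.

An unshifted peak shows absence only if any galactose present would be cleavable. In zebrafish eggs, a galactose-on-galactose cap resists this enzyme and also blocks α1-3,4 fucosidase. Human IgG lacks that cap, so read the digest normally.

1. Confirm that the standard digested, because this shows activity on the ordinary galactose that IgG carries.
2. Compare the peak with the inactive-enzyme control, allowing for digestion products that now elute with it.
3. Report no terminal galactose in that peak. Extra checks for caps are unnecessary with this material.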